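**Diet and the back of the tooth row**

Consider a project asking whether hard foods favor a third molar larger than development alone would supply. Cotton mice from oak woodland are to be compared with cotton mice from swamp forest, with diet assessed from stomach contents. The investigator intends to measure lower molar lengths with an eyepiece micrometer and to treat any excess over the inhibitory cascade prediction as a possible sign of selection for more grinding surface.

An excess in length does not establish an excess in surface. In cotton mice, the third molar averages around a tenth longer than predicted, while the length-times-width area of the same tooth falls short by somewhat less than a tenth. Lengths would invite an explanation for enlargement, and areas an explanation for reduction. This is possible because every area ratio is the product of a length ratio and a width ratio, which can follow different trends along the jaw. Neither measure is established as the better guide to development, so the project should carry both.

1. Select jaws with all three molars intact, and use this one set throughout.
2. Record the maximum length and maximum width of the first, second and third molars (M1, M2 and M3). Multiply length by width for each tooth's area.
3. Compare observed M3/M1 with the predicted value, 2(M2/M1) − 1. Predict lengths from lengths and areas from areas.
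4. Express each animal's departure as D = (M3 − 2 × M2 + M1)/M1 under each measure. Values above zero indicate a tooth beyond prediction.
5. As a suggested check, resample individuals with replacement within each habitat, recalculate both mean departures a few thousand times, and take the central 95% of each distribution as its interval.
6. Where both intervals lie on one side of zero, report that direction for length and area together. Otherwise, describe each separately, and call any interval containing zero no clear departure.

Only then should diet enter the analysis. The opposing directions occur at several localities, so a long third molar in oak woodland would not by itself point to the local food. For this project, add one width per tooth, compare the habitats once by length and once by area, and attach the name of the measure to every claim about diet.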